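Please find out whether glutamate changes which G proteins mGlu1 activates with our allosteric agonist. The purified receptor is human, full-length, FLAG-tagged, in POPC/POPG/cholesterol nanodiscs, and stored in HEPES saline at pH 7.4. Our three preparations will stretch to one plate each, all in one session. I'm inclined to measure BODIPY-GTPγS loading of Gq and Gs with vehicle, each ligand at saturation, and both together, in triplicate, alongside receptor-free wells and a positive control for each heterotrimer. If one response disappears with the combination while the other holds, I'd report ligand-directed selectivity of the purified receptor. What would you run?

My claim would rest on a response disappearing, so I need to consider what else could erase one signal and spare the other. Dead G protein would show in the positive controls, and a bad receptor preparation should fail with the single ligands too. Acidification by the glutamate stock is unlikely in adequate HEPES and would also affect glutamate alone.

Unequal sensitivity is harder to dismiss. Gq is the preferred partner of mGlu1 but exchanges nucleotide slowly on its own, whereas Gs should couple more weakly and loads readily without receptor. If the combination merely lowered overall activity, the small Gs response could sink into background while Gq appeared to hold. A late reading could make this worse, as basal Gs loading catches up and stimulated wells reach a plateau. Neither outcome would require a change in preference, and I think this is the likeliest route to a false claim.

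The allosteric agonist is also probably hydrophobic. At saturation it could partition into the discs, alter BODIPY fluorescence or affect a G protein directly. Receptor-free wells containing only buffer and G protein would miss that, and a modest offset could cancel a weak response. I am less sure this will happen, but checking costs no receptor, which matters with only one session.

I'll run the four conditions in triplicate on each plate, reading continuously from nucleotide addition to obtain initial rates, and make the receptor-free wells matched empty nanodiscs under every ligand condition. After subtracting those backgrounds, I'll compare the Gs-to-Gq rate ratio for the agonist with and without glutamate, treating the preparations as my three replicates. I'll report selectivity if the ratio shifts consistently and a proportional change would have left the lost response clearly measurable. Otherwise, I can say only that it fell below detection.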